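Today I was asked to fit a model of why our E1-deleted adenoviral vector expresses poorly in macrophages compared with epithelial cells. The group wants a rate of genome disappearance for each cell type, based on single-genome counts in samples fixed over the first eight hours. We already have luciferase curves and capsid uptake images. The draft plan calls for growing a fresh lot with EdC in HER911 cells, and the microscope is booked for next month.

A disappearance rate needs visible genomes at the start, and that depends on the cells in which the vector is grown. HER911 cells support replication without putting useful amounts of EdC into viral DNA. Kinase specificity might explain this, although that is unproven. Either way, I would probably be fitting curves to background.

I am changing the plan to 5-vinyl-2′-deoxyuridine (VdU) and ordering acridine orange–6-methyl-tetrazine (AO-6MT) with it. Conventional tetrazines have failed to reveal VdU, while this one intercalates and so reacts much faster.

First I need a HER911 pilot, titrating VdU up to 50 µM and comparing infectious yield with an unlabeled culture. I want signal that coincides with viral DNA-binding protein and beats infected cells given probe alone. Then I can label the real lot from 4 hours after infection to harvest.

Each time point will be fixed, quenched, permeabilized, and incubated in fresh 50 µM AO-6MT in PBS for 4 hours at 37°C. Before modeling, I will also measure what fraction of input hexon spots are click-positive, so that I do not mistake unlabeled genomes for lost ones.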